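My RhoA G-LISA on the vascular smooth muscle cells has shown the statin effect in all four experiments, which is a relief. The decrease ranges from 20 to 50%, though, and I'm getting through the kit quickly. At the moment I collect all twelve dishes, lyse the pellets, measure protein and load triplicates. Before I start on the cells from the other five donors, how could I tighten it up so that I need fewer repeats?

My best bet is the harvest. RhoA hydrolyzes its GTP within minutes, and detaching and pelleting cells changes its activity too, so collecting all twelve dishes first gives each a different history. Lyse directly on the dish, finishing one before taking the next from the incubator.

Put the dish on ice, rinse with ice-cold PBS and drain it thoroughly, since leftover PBS dilutes the lysate. Scrape into cold kit lysis buffer with protease inhibitors, starting around 150 to 250 µl per 60 mm dish. Clarify for one minute at 10,000 g and 4°C, set aside a little for the protein assay, and snap-freeze single-use aliquots. Aim for under ten minutes per dish, and alternate vehicle and statin. Measure protein while the aliquots stay frozen, so you can thaw, dilute to one concentration (usually about 0.5 mg/ml) and load straight away.

Your existing data will show what else needs attention. If triplicates differ by more than about 15%, work on washing, bubbles and development timing. If they agree but vehicle values move relative to the kit's positive control, suspect harvest or culture, and fix the passage range, confluence, serum lot and time since feeding. If vehicle is barely above blank, the percentage decrease will always be noisy, so load more protein within the linear range. A brief serum or LPA stimulation also widens the window, although you'd then be measuring stimulated activity.

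To save kit, switch to duplicate wells if your triplicates are tight, and bank lysates at −80°C so that more samples share the blanks and positive controls. Keep each vehicle and statin pair in the same run.

Try this twice on your current donor, then plan on two independent experiments for each new one. Analyze the log statin/vehicle ratios with donor as your n. Some spread is normal for this assay, and six donors agreeing will be more convincing than extra repeats of one.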